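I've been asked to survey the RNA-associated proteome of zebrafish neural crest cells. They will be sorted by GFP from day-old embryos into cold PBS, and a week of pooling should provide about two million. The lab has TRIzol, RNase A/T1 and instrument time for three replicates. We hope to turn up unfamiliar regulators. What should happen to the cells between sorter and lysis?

They need crosslinking, and I notice that I'm hunting rare things in a sample I can hardly enlarge. When only a small proportion of each species gets trapped, abundant ones still register, while rare ones disappear altogether.

The customary trap is 254 nm light, whose protein yield is poor, probably because most bound molecules never react with the RNA. I suspect I'd find the familiar hnRNPs and miss the very regulators we want, after weeks of sorting.

The better candidate is light formaldehyde fixation. In cultured human cells it brings back much more protein, still dependent on RNase for release, and leaves histone H3 and actin behind. Fish embryos are outside that evidence, so I'll practise on unsorted dissociated cells at the same cell number. They will get 0.1% formaldehyde for 10 minutes, then 125 mM glycine for 5, alongside UV, uncrosslinked and no-RNase samples. If a known binder shows the gain and those two contaminants stay out, each sorted batch gets that fixation before pooling. UV can wait until I have particular candidates to test for direct binding.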